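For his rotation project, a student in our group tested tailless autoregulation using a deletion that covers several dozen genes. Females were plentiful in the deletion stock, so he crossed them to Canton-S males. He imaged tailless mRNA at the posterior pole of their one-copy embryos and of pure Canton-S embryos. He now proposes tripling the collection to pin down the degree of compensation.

More embryos would leave a possible bias untouched. A mother carrying this deletion may make eggs that drive tailless higher, although the gene is zygotic, so modest compensation could look perfect. He should spend the effort crossing deletion males to Canton-S females, with his original cross repeated alongside to see whether this deletion has such an effect. For each, he should divide the one-copy mean by the Canton-S mean to get R, then report recovery as 2R − 1. The deletion-father cross supplies the answer, since its mothers match those of the controls.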